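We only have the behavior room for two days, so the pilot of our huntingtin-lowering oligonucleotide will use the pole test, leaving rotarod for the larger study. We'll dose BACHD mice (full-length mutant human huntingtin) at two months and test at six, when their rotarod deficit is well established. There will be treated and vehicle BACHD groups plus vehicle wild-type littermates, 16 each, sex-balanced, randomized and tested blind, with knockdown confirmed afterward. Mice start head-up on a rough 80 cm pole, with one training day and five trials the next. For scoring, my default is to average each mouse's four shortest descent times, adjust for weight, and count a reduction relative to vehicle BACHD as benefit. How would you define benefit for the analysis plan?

If treatment restores coordination, treated mice should turn and climb down more like wild types. The proposed score captures this only if impairment makes descent slower.

Randomization, blinding and sex balance address the main biases, and knockdown will be confirmed. However, an established rotarod deficit does not establish the size or direction of a pole deficit. An impaired mouse may hesitate, but it may also fail to turn, lose its grip, slide or fall, reaching the bottom sooner than a healthy mouse. BACHD mice tend to be heavy, and a rough surface does not guarantee control over 80 cm. A shorter time could therefore mean either recovery or deterioration, and an effective drug could lengthen descent.

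Keeping the four shortest times compounds this by preferentially retaining slides. Weight adjustment cannot distinguish sliding from climbing, and because treatment may itself alter weight, it belongs in a secondary analysis. Simply discarding failed trials would remove the clearest evidence of impairment. The wild types will show which direction is abnormal, but even a normal mean time could conceal a mixture of slides and stalls.

The score must therefore reflect how the mouse gets down. Record all five trials, ranking controlled, head-first descents by time and assigning the worst rank to slides, falls, failures to turn and timeouts, using criteria fixed beforehand. Each mouse's mean rank is then its outcome.

Define benefit as a shift in that score from vehicle BACHD toward wild type, provided vehicle BACHD mice are measurably worse than wild types. If those two groups do not separate, the pilot is uninformative about motor benefit, and the question passes to the rotarod study.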